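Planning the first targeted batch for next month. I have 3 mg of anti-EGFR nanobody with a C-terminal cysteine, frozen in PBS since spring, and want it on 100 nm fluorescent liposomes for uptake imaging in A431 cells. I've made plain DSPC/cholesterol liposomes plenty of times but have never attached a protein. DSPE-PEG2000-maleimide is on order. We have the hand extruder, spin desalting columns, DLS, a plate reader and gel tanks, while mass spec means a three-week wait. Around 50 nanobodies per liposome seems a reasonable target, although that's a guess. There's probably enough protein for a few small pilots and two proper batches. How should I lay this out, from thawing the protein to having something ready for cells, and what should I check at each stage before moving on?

Fifty is sensible, roughly 8 µg nanobody per µmol lipid. Pilot with 0.3 mg first.

Thaw, spin, and check A280 and a non-reducing gel. Reduce with 200-fold TCEP, comparing 5 minutes at room temperature with 15 on ice, since longer exposure can open the internal disulfide too. Desalt immediately and confirm monomer.

Meanwhile, extrude DSPC/cholesterol/mPEG-DSPE/maleimide-PEG-DSPE (55:40:1:4, plus 0.2% DiD) at 65 °C in HEPES saline, pH 6.8. Look for PDI below 0.15.

Cool and couple immediately, offering 8, 16 and 32 µg per µmol overnight at 4 °C. Quench with 100-fold cysteine over maleimide, including a protein-free control. Estimate loading from the gel fraction shifted about 3 kDa, so mass spec is unnecessary. Strong bands shifted 6 or 9 kDa suggest extra lipids on the internal cysteines and call for milder reduction.

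Remove free nanobody by Sepharose CL-4B or 300 kDa dialysis, since desalting columns won't. Recheck DLS, match fluorescence, and scale up whichever gives the best uptake that excess nanobody blocks.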